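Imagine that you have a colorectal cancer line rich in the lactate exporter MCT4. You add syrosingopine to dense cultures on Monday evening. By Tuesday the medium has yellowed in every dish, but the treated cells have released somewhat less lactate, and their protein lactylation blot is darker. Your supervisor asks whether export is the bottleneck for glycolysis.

You can't answer yet. That blot suggests lactate has built up, but build-up also pushes lactate out faster. Pancreatic cancer cells can lose most of their permeability this way and barely change their output.

So why might yours have slowed? Think about protons. Syrosingopine can acidify cells, and so can that yellow medium. A tenth of a pH unit inside can remove around a fifth of glycolysis.

Repeat the experiment with strong buffering and equal densities. Sample for about sixteen hours, and follow intracellular pH with a calibrated ratiometric dye.

Then find out how much permeability you actually removed. Keeping the drug present, give 30 mM lactate for five minutes and wash it away quickly. The initial alkalinisation rate times separately measured intrinsic buffering capacity gives efflux. Divide by the product of internal proton and lactate concentrations, estimating lactate as 30 mM × 10^(inside pH − loading pH).

Does sustained output fall in proportion to permeability while pH holds? That supports a bottleneck. Do check, because findings are mixed, and breast cancer and osteosarcoma lines can stay suppressed.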